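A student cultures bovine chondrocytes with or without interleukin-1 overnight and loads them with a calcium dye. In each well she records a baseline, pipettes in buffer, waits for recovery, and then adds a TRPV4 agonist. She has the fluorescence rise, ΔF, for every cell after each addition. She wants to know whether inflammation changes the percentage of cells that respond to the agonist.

**How should she define responders?** Count agonist rises above each well's buffer mean + 3 SD, capped at a fixed ceiling, C. Set C beforehand, above pooled untreated buffer noise and below clear responses.

**Why cap it?** If inflammation makes cells sensitive to pipetting, buffer evokes real signals. These raise an uncapped cutoff and hide agonist responders.

**What else should she report?** She should give the percentage whose buffer ΔF exceeds C, which measures mechanical sensitivity. Because support comes from one neuronal culture system, she should also show whether nearby C values change her conclusion.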